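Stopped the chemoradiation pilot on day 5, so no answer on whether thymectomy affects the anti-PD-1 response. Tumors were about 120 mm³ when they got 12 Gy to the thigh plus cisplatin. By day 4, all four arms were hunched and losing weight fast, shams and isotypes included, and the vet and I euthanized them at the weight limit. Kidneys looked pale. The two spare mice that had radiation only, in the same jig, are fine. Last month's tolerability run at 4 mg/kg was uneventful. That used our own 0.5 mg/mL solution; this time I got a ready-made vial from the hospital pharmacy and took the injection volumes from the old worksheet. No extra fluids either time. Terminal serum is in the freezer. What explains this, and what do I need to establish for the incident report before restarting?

The likeliest cause is a double cisplatin dose causing kidney injury. Hospital vials are usually 1 mg/mL, so the old volumes would deliver 8 mg/kg. The healthy radiation-only mice support this.

For the report, confirm the vial's concentration and lot, and calculate delivered doses from recorded volumes and weights. Run serum BUN and creatinine, and request kidney and gut histology if tissue remains. Attach the worksheet, weight curves and irradiation record.

Before restarting with veterinary and committee clearance, make stock concentration a required worksheet entry, checked by a second person. Pilot 4 mg/kg plus 12 Gy in a few mice, with about 1 mL of subcutaneous saline and daily weights. If the original dose proves correct, suspect combined toxicity and pilot lower.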